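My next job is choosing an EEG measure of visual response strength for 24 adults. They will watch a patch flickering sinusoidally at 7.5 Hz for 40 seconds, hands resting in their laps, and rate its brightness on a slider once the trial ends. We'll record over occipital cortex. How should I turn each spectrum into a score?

Adding peaks under one label, in a study with a task, makes me ask who else contributes, since any second source inflates a total. Nitrite can overstate early benzene breakdown in dilute cultures, probably because other microbes make it while consuming vitamins.

To inflate my peaks, though, the task would have to repeat in time with the stimulus. That happens when people continuously track a ten-second cycle, and their rating adds harmonics. These participants are still during the fast flicker and answer afterwards, so the slider contributes nothing synchronized to it.

The ordinary harmonic sum is appropriate. I'll transform the 300 whole cycles in each trial, subtract the neighbouring-bin baseline at 7.5 Hz and its harmonics, and add the corrected amplitudes, using the same frequencies for everyone.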